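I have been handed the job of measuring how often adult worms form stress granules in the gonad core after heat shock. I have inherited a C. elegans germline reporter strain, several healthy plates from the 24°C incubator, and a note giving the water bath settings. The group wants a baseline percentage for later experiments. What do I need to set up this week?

First I need animals raised at 20°C from hatching. These stocks are presumably kept warm to prevent silencing, but growing up at 24°C suppresses nearly all large core granules, so my baseline would be misleadingly low. I couldn't catch that by checking oocytes or a heat-shock reporter, because both would still respond. I'll start eggs at 20°C today and switch to a knock-in if the signal fades. Since the evidence for this is narrow, I'll also heat one warm-grown plate alongside them to see the difference for myself.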